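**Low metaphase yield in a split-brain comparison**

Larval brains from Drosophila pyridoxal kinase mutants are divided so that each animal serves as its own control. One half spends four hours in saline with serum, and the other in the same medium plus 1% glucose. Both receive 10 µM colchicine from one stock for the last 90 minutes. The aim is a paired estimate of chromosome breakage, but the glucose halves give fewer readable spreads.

**Likely cause:** Arrest differs between the halves. With glucose, something like four in ten mutant mitotic cells retain a spindle under colchicine. Pairing cannot cancel this, because the treatment itself produces it.

**Confirmation:** Search the slides for anaphases. Label parallel tissue for tubulin and determine what fraction of mitotic cells have spindles.

**Remedy:** Give both halves 1.7 mM tyrosine (0.31 mg/mL) from the beginning of incubation. Dissolve it in warm saline, then cool before adding serum. Add colchicine at 2.5 hours as before. About half as many cells should now resist.

**What to avoid:** Pyridoxal phosphate improves arrest but also protects chromosomes, shrinking the difference being measured. Restrict it to rescue controls. Extra colchicine has not been tested as a remedy.

**Existing counts:** These remain usable, since tyrosine has no detectable effect on breakage. That rests on little evidence, so compare glucose-treated halves with and without it.

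**Scope:** The behavior is documented for one allele at 1% glucose. Look for surviving spindles before applying the remedy elsewhere.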